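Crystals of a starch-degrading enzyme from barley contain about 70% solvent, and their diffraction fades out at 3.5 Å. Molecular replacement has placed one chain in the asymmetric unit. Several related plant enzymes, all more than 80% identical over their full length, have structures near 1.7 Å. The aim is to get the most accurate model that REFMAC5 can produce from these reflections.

Disorder erases high-angle reflections, and the reflection count falls with the cube of the resolution limit. At 3.5 Å, about an eighth as many remain as at 1.75 Å, so restraints must supply the missing information.

Riding hydrogens would seem to follow, since they add steric information without adding parameters. Here that reasoning fails, because beyond 3 Å they usually raise R free by about half a percentage point. Set MAKE HYDROGEN NO. The cause is unknown and the effect may vary between versions, which paired runs can check.

Scarce data also suggest a small fixed X-ray weight, but resolution does not predict the best value, so keep automatic weighting.

Homologues do supply useful distances. Generate ProSMART restraints and run 40 cycles without jelly-body restraints, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.

Jelly-body restraints resist changes in current distances, so they belong after that pull. Remove the external restraints and run 20 jelly-body cycles at sigma 0.01, letting the model settle into its own data.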